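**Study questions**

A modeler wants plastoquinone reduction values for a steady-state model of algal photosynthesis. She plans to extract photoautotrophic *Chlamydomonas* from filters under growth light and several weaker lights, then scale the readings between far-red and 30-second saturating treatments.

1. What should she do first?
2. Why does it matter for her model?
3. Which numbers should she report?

1. She should compare saturation with her most reducing light, at its usual duration, on equally handled filters from each culture. A consistent excess means saturation isn't the maximum.
2. Her model could inherit a false limit. Saturation reduces about half these cells' total plastoquinone, even with DBMIB, while five minutes of weak white light favoring photosystem II reduces roughly two-thirds.
3. She can try giving plastoquinol divided by total plastoquinone first, remembering that this includes stores outside photosynthesis. She should follow it with the scaled index, never truncated.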